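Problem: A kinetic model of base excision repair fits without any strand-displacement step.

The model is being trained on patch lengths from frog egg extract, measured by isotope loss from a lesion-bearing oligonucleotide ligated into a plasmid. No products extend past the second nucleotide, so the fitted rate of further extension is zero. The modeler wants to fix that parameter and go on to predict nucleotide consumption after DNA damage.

Likely cause: The training substrate was relaxed, as ligated plasmids are. Negative supercoiling can take patches exceeding 2 nt from nearly absent to around two-thirds in this extract, so zero may describe only that substrate.

Remedy: Leave the parameter free. Supercoil one aliquot using gyrase and ATP (about three hours, 37°C) alongside a mock-treated aliquot. Repurify both, verify topology on a chloroquine gel, repeat the assay, and fit each separately. The effect is not widely replicated, and neither form is proven to represent chromatin, so carry both fits into your predictions.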